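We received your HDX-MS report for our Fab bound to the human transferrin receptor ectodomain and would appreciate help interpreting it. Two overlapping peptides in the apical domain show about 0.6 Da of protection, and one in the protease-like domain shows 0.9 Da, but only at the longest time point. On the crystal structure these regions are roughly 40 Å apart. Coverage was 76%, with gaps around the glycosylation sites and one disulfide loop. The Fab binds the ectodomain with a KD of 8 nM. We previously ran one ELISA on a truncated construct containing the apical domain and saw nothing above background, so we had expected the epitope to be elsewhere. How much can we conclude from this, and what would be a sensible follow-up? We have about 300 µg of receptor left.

The apical domain is the best candidate, but these data don't establish the epitope. Two overlapping peptides support each other, although 0.6 Da is close to the usual significance threshold of about 0.5 Da. It is more convincing if it appears at several time points and clearly exceeds replicate scatter.

The protease-like signal is weaker evidence, since protection in one peptide at only the longest time could reflect indirect stabilization. A Fab footprint is usually about 20 to 30 Å across, so it is unlikely to include both sites. However, the receptor is a homodimer, so check the distance between subunits too. The real contact could also lie in the missing 24%, particularly if a gap borders the apical peptides.

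Your ELISA doesn't exclude the apical domain, because this domain can fold poorly in isolation and coating may distort it further. Without a conformation-sensitive positive control, that negative says little, and even a working control vouches only for its own epitope. An antibody can also miss one fragment yet bind a smaller domain within it, possibly because the construct boundaries change what is exposed. If a folded apical-only construct is readily available, test it beside the ectodomain and treat any binding as a lead to confirm in the intact receptor.

We would follow up in this order:

- Test mutants of the full-length receptor by flow cytometry, which uses none of your protein. If the Fab doesn't bind mouse receptor, swap the mouse apical domain into the human one and vice versa, since gain of binding is the strongest evidence. Otherwise, mutate clusters of two or three exposed residues in each region and the neighboring gaps. Use hamster CHO cells after checking background staining, and confirm expression and folding with a noncompeting antibody.
- Run competition by BLI or SPR, allowing 20 to 30 µg. H-ferritin binds the apical domain, whereas iron-loaded transferrin contacts the helical and protease-like domains. Blocking supports proximity, but its absence excludes little.
- If ambiguity remains, repeat the HDX with about 100 to 150 µg, using stronger TCEP reduction, a second protease and post-quench deglycosylation to close the gaps. Keep the Fab in excess and around 1 µM during labeling to ensure saturation.

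If you need contact residues, reserve about 100 µg for cryo-EM instead of repeating the HDX, as the complex is a suitable size.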